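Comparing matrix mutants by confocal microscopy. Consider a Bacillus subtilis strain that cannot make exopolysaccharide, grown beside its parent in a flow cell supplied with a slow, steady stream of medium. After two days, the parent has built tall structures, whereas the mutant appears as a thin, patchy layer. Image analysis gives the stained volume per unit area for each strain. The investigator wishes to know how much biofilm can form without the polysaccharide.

Stained volume includes any cell lying in the field. Slow growth flow may fail to remove settled cells, and these can supply much of a weak strain's signal, making its defect seem mild. Attachment must therefore be tested with a flush before measurement.

Using spare parent channels, raise the flow gradually until drifting cells are gone and biomass reaches a plateau, stopping short of tearing the structures. Apply that rate for the same time to every channel, with complete medium at growth temperature, and record the time and the flow in ml/h. Compare the same fields before and afterwards by transmitted light. Then resume growth flow, stain with SYTO 9 and propidium iodide, and measure the remaining biomass and its membrane-damaged fraction.

Patches that persist and are viable indicate reduced biofilm formation, provided that the parent stays intact, the mutant grows in liquid medium, and complementation restores flush-resistant biofilm. Patches that depart are described as loosely associated cells. The size of the bias is not established, and fragile biofilm may also be lost, so both sets of images should be kept.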